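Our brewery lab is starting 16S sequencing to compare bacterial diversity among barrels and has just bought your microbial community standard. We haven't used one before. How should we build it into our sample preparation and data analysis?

Treat the standard as one extra barrel sample in every extraction batch and sequencing run, and use it to check your method before comparing barrels. First see whether you have whole cells or purified DNA. Cells go in at extraction and test the whole workflow, while DNA goes in at PCR and tests only the steps from there onward.

Mix it well, make single-use aliquots and store them as the product sheet directs. For barrels, a reasonable start is to pellet 10 to 50 mL of beer, sampled at a consistent depth, and extract with bead beating and inhibitor removal. Process the standard identically in its own tube, diluted to roughly your samples' bacterial load. Include an extraction blank and a PCR water control, and keep primers and cycle number constant, typically V4 and 25 to 30 cycles. Run the standard in triplicate the first time to learn your normal variation.

Aim for 20,000 to 50,000 reads per sample. Remove primers, denoise with DADA2 and classify against SILVA, discarding chloroplast and mitochondrial reads. Compare the standard with its expected 16S proportions, which differ from cell or DNA proportions. You should recover every bacterial member abundant enough for your depth, with few extras. Abundances within about twofold are a reasonable working target, and a few variants per strain are normal.

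Too few Gram-positives usually means weak lysis, so lengthen the bead beating, since you would also undercount Lactobacillus and Pediococcus. Dozens of extra close relatives point to poor quality filtering or chimeras. Unrelated organisms shared with the blank suggest reagent contamination, while beer organisms in the standard suggest carryover between wells.

Fix those causes instead of raising an abundance cutoff until the extras vanish. An even standard's members are all abundant, so they survive cutoffs that could remove real, rare barrel bacteria. No cutoff suits every community, so start mild and check that differences among barrels hold at a few settings.

Once the standard passes, fix those settings, compare barrels at equal read depth and log the standard's results to catch drift. Remember that 16S misses Brettanomyces and other yeasts, including any in the standard, so add ITS sequencing or targeted qPCR if you want those too.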